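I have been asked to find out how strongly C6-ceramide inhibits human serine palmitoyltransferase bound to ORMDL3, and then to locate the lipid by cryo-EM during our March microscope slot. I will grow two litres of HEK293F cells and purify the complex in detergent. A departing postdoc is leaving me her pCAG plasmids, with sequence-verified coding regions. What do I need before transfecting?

I need to read upstream of the ORMDL3 start codon, which coding-region verification doesn't cover. In this system, a 14-nucleotide cloning remnant gives mostly protein that looks N-terminally shortened. It still assembles, but the purified complex ignores ceramide and its map lacks both terminus and lipid. I could wrongly conclude that there is no regulation. An internal start is the likely explanation, though proteolysis is possible, and removal works either way. If the remnant is there, I'll reclone without all 14 nucleotides, keeping asparagine 2, before any assays or grids.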